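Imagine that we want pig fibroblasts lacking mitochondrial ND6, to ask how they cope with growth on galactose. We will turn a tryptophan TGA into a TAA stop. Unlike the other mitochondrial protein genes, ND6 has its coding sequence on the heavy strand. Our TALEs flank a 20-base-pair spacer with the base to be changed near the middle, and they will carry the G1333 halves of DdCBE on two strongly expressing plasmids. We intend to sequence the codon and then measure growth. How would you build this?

Notice that the base changing in our codon is a G. The enzyme edits cytosines, so its real target is on the noncoding strand, which for ND6 is the light strand. That matters because the deaminase halves are not interchangeable. In mouse 3T3 cells, a roughly central cytosine edits better when the C-terminal half is on the TALE bound to the opposite strand. Choose blindly and you may conclude that a perfectly good codon is hard to edit.

So we first attach G1333-C to the heavy-strand TALE and G1333-N to its partner. Our cells come from a pig and might have other preferences, so we also make the swap, transfect both, and keep whichever has edited more after a week.

Now, would poor growth prove anything about ND6? Strong expression from two plasmids peppers the 3T3 mitochondrial genome with edits, at several to about fifteen times background, and livelier pairs tend to make more. Reading one codon tells you nothing about those.

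Our second step is therefore to turn expression down. We join the monomers with T2A and put the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In a transient 3T3 transfection, either measure gets you close to background and the two together get you there. You pay by keeping only a third to a half of your target editing.

Third, we find out whether our fibroblasts benefit. We sequence the entire mitochondrial genome from untreated cells and from cells given each version, and we switch if both the average and the worst individual off-target site improve.

Fourth, if too little ND6 is edited, we express the linked editor stably for at least four weeks. With the ribozyme, that usually exceeds 80% in 3T3 cells. Without it, editing approaches homoplasmy, but some editors keep raised off-targets. We will keep the ribozyme, resequence, and move the clean, highly edited cultures onto galactose.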